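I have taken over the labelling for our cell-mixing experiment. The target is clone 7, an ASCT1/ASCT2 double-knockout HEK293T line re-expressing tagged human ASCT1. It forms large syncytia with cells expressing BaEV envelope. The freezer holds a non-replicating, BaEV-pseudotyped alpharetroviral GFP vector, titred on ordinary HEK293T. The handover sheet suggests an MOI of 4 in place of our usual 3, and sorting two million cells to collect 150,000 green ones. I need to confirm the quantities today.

I should order a VSV-G vector, or measure entry on clone 7 before confirming anything. The stock's titre mostly reflects ASCT2, and human ASCT1 alone can give an effective titre at least a thousandfold lower. Syncytia do not predict vector entry, and one extra MOI unit will barely matter.

If we keep BaEV, I will test MOIs of 1, 3 and 10 on clone 7, parental cells and the unrescued knockout, treating them identically and counting about 100 positives. After subtracting background to get the positive fraction f, I will calculate r = −ln(1 − f)/MOI and use f = 1 − exp(−r × MOI) only within that range. Published evidence is sparse and clones differ, so I need my own value.

Cells to sort equal yield/(f × recovery). Assuming 0.1% positives and 50% recovery, I would need 300 million, and the planned two million would yield just 1,000. If that proves right, I will change labels, or expand a few positives and recheck their receptor expression.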